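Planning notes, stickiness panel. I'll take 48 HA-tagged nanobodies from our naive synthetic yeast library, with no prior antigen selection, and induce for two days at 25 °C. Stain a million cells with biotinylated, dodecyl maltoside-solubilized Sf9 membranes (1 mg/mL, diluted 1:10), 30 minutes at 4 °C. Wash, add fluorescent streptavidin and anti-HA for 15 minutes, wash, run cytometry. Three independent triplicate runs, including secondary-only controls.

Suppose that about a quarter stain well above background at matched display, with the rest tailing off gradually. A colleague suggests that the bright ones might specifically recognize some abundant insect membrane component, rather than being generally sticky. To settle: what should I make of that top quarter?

I should read the top quarter as the polyreactive end of the panel and rank those clones as sticky.

My colleague's explanation would require about 12 of 48 randomly picked nanobodies to have a specific binding site for something in Sf9 membranes. These clones have never been selected on anything. Specific binders to a given target are rare in a naive library, very roughly one in a hundred thousand or fewer, which is why finding them takes rounds of enrichment. Even allowing generously for a hundred components abundant enough to give a bright stain, I would expect well under one such clone among 48. An odd exception is possible, but it could not account for a quarter of the panel.

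The shape of the data agrees. Rare specific recognition would give an isolated bright clone above the rest. A gradual tail is what I would expect from varying amounts of positive charge and exposed hydrophobic surface in the loops, making weak contacts with many proteins and lipids. Display is matched, so expression does not explain the spread, and the secondary-only controls cover binding to the detection reagents.

I will report background-subtracted median streptavidin signal in HA-positive cells, with the mean and spread across the three runs. The score is continuous, so the top quarter is a convenient cutoff, and its most consistently bright members will be my sticky examples. The panel goes ahead as planned.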